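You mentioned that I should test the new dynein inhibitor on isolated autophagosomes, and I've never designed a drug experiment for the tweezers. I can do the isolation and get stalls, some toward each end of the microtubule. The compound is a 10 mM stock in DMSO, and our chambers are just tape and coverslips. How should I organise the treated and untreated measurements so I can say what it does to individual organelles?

I'd use separate treated and vehicle chambers from the same isolation, and compare many individually measured organelles. Following one organelle before and after treatment is difficult in a tape chamber, because exchanging the solution tends to sweep it out of the trap.

First find a dose with a simple motility assay. If the potency is unknown, try 1, 10 and 50 µM, with DMSO matched at 0.5% in every sample, including the control. Check once that this much DMSO leaves motility intact, and look for precipitate at the top dose. Take the lowest clearly effective concentration to the tweezers.

Keep the isolation on ice and treat a fresh portion for each chamber, for a fixed 10 to 15 minutes, with compound in the final motility buffer too. Record for 20 to 30 minutes per chamber. Run treated and vehicle chambers in pairs, varying which goes first, because organelles lose activity over hours. Have someone code the tubes, and aim for 20 to 30 organelles per condition across at least three isolations.

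Use polarity-marked microtubules and give every organelle the same observation time, say 60 to 90 seconds. Count those that do nothing, or you will discard the most strongly inhibited ones. Calibrate each organelle, since their sizes and optical properties vary. For each direction, record event frequency, force and duration, then summarise per organelle and check that the effect repeats across isolations.

If individual untreated organelles already pull both ways, one placement each is enough. If each pulls only one way, you may be seeing just the motors facing the microtubule. Check on several: lift each clear, switch the trap off briefly so it tumbles, then retrap it and return it to the same microtubule. If directions switch, give each organelle in both conditions about six placements, more if one direction is rare, and score it by placements rather than stalls.

Fewer or weaker minus-end stalls with preserved or more frequent plus-end stalls would support selective inhibition. If both directions suffer, dynein may be locked onto the microtubule, so try pulling arrested organelles away with the trap. The compound may also affect kinesin, which you can test with kinesin beads.

This design shows how the distribution of organelle behaviour shifts. If you need the same organelle's response, add inlet tubing and a syringe pump, exchange slowly, and include DMSO-only exchanges as controls. Give one-way organelles several placements before and after, since rotation during the exchange could mimic a drug effect.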